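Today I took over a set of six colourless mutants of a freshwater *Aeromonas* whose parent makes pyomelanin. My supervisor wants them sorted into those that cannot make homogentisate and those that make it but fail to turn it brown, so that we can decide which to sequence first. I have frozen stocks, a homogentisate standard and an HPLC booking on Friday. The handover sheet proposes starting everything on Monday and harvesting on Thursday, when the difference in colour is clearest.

I should harvest when the parent first begins to brown, and take every mutant alongside it. The whole sorting depends on what a missing peak means. By Thursday the parent itself may have no free homogentisate (HGA), because most can disappear within about half a day of first colour. It probably oxidizes quickly and leaves products that keep polymerizing, so continued darkening is no reassurance. With a blank positive control, I could not call any mutant a nonproducer.

First I will run the parent alone, reading filtered supernatant at 400 nm to find its onset. In the real run I will collect 12 h before the expected onset, at the actual first tint, and 12 h afterwards, or more closely if I can. The mutants give no colour cue, so slow growers will need extra samples at the cell density the parent had when it turned.

I will spin each sample for 10 min at 16,000 × g, add 100 µL of glacial acetic acid per mL of supernatant, spin once more and keep it at −20°C. On Friday I will dilute threefold with 10 mM acetic acid and pass it through a 0.45 µm filter. Then 20 µL goes onto the C18 column (4.6 × 250 mm, 5 µm), running 90% 10 mM acetic acid and 10% methanol at 1 mL/min. HGA should appear at 290 nm near 8.7 min, and I will check it by spiking with our standard.

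I will score a mutant as lacking HGA only if its whole series is blank and the parent's shows a clear peak. Those mutants get their *hppD* checked first, followed by complementation to see whether HGA and colour both return. Mutants with HGA but no colour go in the other group.

The evidence for this narrow window comes from very few strains. My parent series will show whether it holds for ours, and I will tighten the spacing if the peak is weak.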